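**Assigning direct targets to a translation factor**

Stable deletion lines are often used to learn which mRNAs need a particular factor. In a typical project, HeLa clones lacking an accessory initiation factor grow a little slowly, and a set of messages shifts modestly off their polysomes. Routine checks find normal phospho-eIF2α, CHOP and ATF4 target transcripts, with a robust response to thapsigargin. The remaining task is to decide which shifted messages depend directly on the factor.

Most investigators would take the normal markers as permission to call every shift direct. Yet a persistent, slight integrated stress response can alter translation without visibly moving those markers, and thapsigargin demonstrates sensitivity only to strong stress. Indirect effects may then be listed as targets.

Before assigning targets, assay ATF4 translation. Equip parent and clones with a red fluorescent protein downstream of ATF4's two upstream open reading frames, normalized to GFP from a separate, identical promoter. Analyze at least 5,000 cells per sample by flow cytometry on four days, and calculate:

R = median per-cell red/GFP ÷ same-day median for the vehicle-treated parent.

Activation is indicated when R is reproducibly above 1 across clones and is lowered toward the parent both by ISRIB, which counteracts the response, and by re-expressing the factor. Support for this test is still slender, so inspect both colors and compare ISRIB's effect between genotypes.

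If the response is active, repeat the polysome comparison with ISRIB in both genotypes. Shifts that disappear are probably secondary. Those that persist remain candidates for direct dependence.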